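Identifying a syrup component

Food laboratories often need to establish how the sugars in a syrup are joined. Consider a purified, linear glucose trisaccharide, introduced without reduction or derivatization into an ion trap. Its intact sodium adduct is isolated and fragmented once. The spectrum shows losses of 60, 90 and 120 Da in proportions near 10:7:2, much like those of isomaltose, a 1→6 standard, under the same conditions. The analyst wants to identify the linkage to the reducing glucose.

A hasty match to one standard can misidentify a 1→6 linkage when the ion has been made by cleaving the 3-arm from a 3,6-branched residue. That step shifts the three losses from about 5:3.5:1 to about 4:6:1, making a pure compound resemble a mixture or a 1→3 isomer. Such ions need their own reference and a check with the cleavage order reversed.

The syrup component is linear and was selected intact. Its reducing glucose never carried a second branch, so isomaltose is an appropriate reference and there is no cleavage order to reverse.

Proceed with the ordinary comparison. Scale the 60 Da loss to 5, and check that the 90 Da loss falls within 3.5±1 and the 120 Da loss within 1±0.5. Here 10:7:2 becomes 5:3.5:1, which supports a 1→6 linkage. The alternatives would each show one loss at least five times the others: 60 Da for 1→4, 90 Da for 1→3, or 120 Da for 1→2. Report 1→6 at the reducing end. This reading neither assigns the other linkage nor excludes a small amount of another isomer.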